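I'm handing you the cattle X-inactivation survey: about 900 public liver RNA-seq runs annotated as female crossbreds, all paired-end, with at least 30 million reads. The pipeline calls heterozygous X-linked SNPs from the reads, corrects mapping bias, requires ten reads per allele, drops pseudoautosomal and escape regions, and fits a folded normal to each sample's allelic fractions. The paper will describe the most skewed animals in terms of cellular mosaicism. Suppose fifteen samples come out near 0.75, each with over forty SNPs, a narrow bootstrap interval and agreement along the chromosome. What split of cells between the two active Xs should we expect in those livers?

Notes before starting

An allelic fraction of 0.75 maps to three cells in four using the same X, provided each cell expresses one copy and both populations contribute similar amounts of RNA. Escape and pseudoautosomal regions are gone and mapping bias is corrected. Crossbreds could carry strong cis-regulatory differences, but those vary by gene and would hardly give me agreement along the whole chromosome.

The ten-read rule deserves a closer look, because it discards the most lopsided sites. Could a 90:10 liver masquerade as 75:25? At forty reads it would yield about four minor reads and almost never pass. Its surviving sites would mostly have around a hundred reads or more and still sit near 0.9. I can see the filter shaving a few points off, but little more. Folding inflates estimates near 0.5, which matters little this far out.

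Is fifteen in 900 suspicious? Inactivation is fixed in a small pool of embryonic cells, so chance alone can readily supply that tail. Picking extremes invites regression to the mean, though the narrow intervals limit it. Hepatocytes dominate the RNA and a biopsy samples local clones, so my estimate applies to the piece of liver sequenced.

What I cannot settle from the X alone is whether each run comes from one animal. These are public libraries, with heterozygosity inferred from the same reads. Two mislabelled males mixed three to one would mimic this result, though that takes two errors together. Pooled females need no labelling error at all. With two balanced animals mixed equally, every site heterozygous in one and homozygous in the other folds to 0.75. Such sites lie all along the X, so neither chromosome-wide agreement nor a narrow interval excludes this. A mixture would also displace the autosomes, which X-inactivation leaves alone.

I couldn't work out from these facts whether such runs are present. There is limited experimental evidence from public livestock data that a small share are imbalanced on autosomes too, even after bias correction, for reasons not established. Picking the most skewed samples risks concentrating them.

I won't assign a cell split yet. I will run the identical pipeline on the two autosomes closest in size to the X, and exclude any sample where either reaches 0.60, an empirical cutoff. Those that pass I will describe as roughly 75:25 in the sampled tissue, with the favoured parent unknown.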